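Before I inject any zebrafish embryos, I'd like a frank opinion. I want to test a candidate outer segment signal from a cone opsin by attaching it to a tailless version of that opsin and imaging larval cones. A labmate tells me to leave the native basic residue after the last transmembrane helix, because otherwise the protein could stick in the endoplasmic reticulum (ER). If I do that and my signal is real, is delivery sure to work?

No, it is not sure to work, but you should keep the residue. In wild-type mouse rods, tailless rhodopsin needs both its flanking lysine and its motif to reach the outer segment, and a flush cut makes the working motif look inactive. Even with both, only about a third arrives. Whether one residue rescues a cone opsin in fish is unsettled, so treat its loss as a confound you can cheaply avoid.

First, build the comparison that matters most: a short native stub containing the basic residue, and the basic residue followed by your signal. Add the bare truncation and the signal joined directly to it. These four show what each element contributes.

Second, make a version with alanine in place of the basic residue, followed by the signal. The native residue may help seat the helix, or it may provide spacing or context for binding. Keeping it serves either purpose, and the alanine version tells you what to adjust.

Third, put a small tag on every N-terminus. Measure outer segment signal over whole-cone signal beside full-length, untargeted and ER-resident references, and accept a partial gain as rescue.

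Fourth, compare the basic and alanine versions. When only the basic one rescues, keep that residue. When both do, optimize spacing. When neither does, restore larger elements. Helix 8 is the first I would try, because truncated rhodopsin that keeps it leaves the ER in mouse rods without any motif.

Fifth, repeat the key constructs and references in cones lacking the endogenous opsin before claiming that a construct is sufficient. The lysine-plus-motif rhodopsin stays mostly in the cell body in knockout mouse rods.

Inject the five constructs and the references in your first round, with basic residue plus signal against the stub as your primary test.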